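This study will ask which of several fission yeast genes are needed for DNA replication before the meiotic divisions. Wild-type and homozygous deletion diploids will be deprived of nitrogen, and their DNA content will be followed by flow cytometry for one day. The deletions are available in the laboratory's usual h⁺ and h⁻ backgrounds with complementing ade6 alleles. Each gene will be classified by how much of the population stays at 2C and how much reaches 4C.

**Strains.** We will not simply cross the existing stocks. Their Ade⁺ diploids would include cells expressing a single mating type, which should remain at 2C, and cells that mate, which inflate higher peaks. Either could misclassify a gene, and neither colony color nor bulk PCR excludes them.

Each deletion will instead be placed in both prototrophic parents, mat1-P H1Δ17 and mat1-M H1Δ17. The H1Δ17 mutation prevents switching. The P allele will be linked to natMX and the M allele to hphMX, with a third marker for the deletion. Strains will also carry distinguishable map3 and mam1 promoter reporters. After a day of mating on malt extract agar, cells will be streaked onto yeast extract agar containing both antibiotics, so that growth demands both alleles.

**Induction.** Fresh colonies will be inoculated at OD600 0.025 into minimal sporulation liquid with nitrogen and without amino acids. After overnight growth to 0.3–0.5, cultures will be washed three times in nitrogen-free medium and resuspended at 0.5.

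**Acceptance criteria.** Starved cells must largely activate both reporters, and wild type must sporulate within 24 hours without mating. Every run will include mei3Δ, which should arrest at 2C, and mei4Δ, which should replicate without sporulating.

**Analysis.** We will exclude clumps, expecting to keep roughly 70–95% of cells, and calculate the 2C and 4C fractions at each time. Events below 2C will be tallied separately as probable spores. Microscopy will accompany every classification, since 4C cells may be dividing mitotically. If a mutant cannot be rebuilt, we will add the reporters to its conventional diploid and analyze only small, double-positive starved cells, treating its controls identically.

**Limits.** Switching is the inferred source of heterogeneity, because the new strains also differ in selection. We will not assume tight synchrony or extend our conclusions to fresh zygotes or Pat1-driven meiosis.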